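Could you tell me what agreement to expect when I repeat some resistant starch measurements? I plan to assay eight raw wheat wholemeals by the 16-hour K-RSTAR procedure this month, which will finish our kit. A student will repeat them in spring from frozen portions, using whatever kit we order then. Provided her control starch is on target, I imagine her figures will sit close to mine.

They may, but they could also come out at twice or half of yours with no mistake by either of you. Her kit may contain another lot of pancreatic α-amylase, and that change alone can double the reading for raw wheat wholemeal, even at the same labelled activity. Kit controls and purified high-amylose bread wheat starch can barely move meanwhile, so her control cannot promise agreement. Twofold is neither the usual shift nor a ceiling.

Write down your amylase lot and try to reserve enough of it for spring. Put a reference wholemeal beside the kit controls in every run.

If she must use another lot, get it before yours runs out. Assay well-mixed portions of each kind of wholemeal and one kit control in triplicate with both lots, changing nothing else. If a flour alone moves, the control is missing a lot effect. If the control moves too, look at enzyme strength or preparation. Combine the two sets only for flours on which the lots agree, and otherwise measure all eight together with one lot.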